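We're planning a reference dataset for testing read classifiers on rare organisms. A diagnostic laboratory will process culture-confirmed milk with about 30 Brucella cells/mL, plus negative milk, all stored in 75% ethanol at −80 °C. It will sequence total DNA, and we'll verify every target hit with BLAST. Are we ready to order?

Misassigned reads are the usual fear, but your BLAST checks and negative milk address that.

I'd look instead at whether preservation has needlessly narrowed your choice of method. Treatments that kill often leave anchored or enclosed signals usable. Even brief scalding generally leaves a worm's membrane-bound fluorescent reporters glowing.

Here the survivor is bacterial DNA that can escape digestion while cow DNA is removed. Without that removal, your positive files may hold almost no target, and good classifiers would appear to fail.

Change the order to selective host lysis, which can detect Brucella at your concentration despite the ethanol. Have the laboratory pellet 4 mL at 16,000 × g, resuspend in 200 µL PBS, and finish HostZERO depletion before bead beating. Request kit blanks, so that reagent Pseudomonadaceae aren't labelled as milk flora. Since this tolerance is unexplained and thinly documented, confirm on a few split samples that target reads per million rise above undepleted and negative values.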